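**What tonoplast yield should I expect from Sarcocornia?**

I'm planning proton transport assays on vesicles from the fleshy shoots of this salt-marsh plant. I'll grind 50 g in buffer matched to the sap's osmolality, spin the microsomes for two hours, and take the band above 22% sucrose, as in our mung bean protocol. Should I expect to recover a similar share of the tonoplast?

**Best answer**

Most people would worry about osmotic shock in such salty tissue, but your matched buffer covers that. I'd look at the cutoff you are carrying between species. A procedure tuned on one material builds in that material's dimensions. Vessel-tracing software trained on eye and chick membrane photographs can draw one thick skin vessel as a mesh of thin ones, possibly because the width is unfamiliar.

Your step likewise expects vesicles of mung bean density. In Salicornia bigelovii, a close relative of your plant, shoot tonoplast sits at an estimated 1.11–1.13 g/mL, or 26–31% sucrose. I therefore suspect you'll recover much less, and might mistake that for weak pumping.

Tonoplast doesn't always float highest, so settle this with a continuous 20–45% gradient (100,000 × g, 14 hours, 4°C). Measure density and bafilomycin-sensitive ATPase in twelve fractions. Work out each fraction's share of the total activity, because a light band can look pure while holding very little. Then build steps that enclose the peak and collect their interface.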